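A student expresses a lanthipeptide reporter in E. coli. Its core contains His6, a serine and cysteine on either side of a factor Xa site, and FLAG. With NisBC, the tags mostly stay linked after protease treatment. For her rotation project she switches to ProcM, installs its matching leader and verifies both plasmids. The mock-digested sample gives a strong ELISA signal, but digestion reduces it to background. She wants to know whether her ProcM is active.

**Question 1. Does this result show that the enzyme is inactive?**

No. It shows only that this peptide gained no detectable protective ring. The tags are part of what ProcM must modify, and its tolerance of natural cores need not cover a highly charged, acidic FLAG tag. Neither the matching leader nor success with NisBC guarantees a suitable substrate.

**Question 2. What should she change first, and how should she score it?**

She should substitute the more neutral HA for FLAG, leave the ring alone, and assay both versions together. After capture by His6 and detection of the other tag, percent resistance is 100 times the digested signal divided by the mock-digested signal. Rescue means exceeding controls that lack ProcM or have alanine at either ring position. Without rescue, she should next check dehydration of a natural substrate.

**Question 3. Would rescue prove that ProcM rejects acidic peptides?**

No. The swap changes sequence as well as charge, and no charge threshold is known. FLAG might work farther from the ring, which she would have to test directly.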